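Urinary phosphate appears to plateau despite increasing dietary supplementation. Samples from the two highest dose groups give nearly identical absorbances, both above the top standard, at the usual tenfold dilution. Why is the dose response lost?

The plateau is most likely in the assay. Both groups read above the top standard, where the colour reagent or the reader runs out of range, so different concentrations can give the same absorbance. Those readings only tell you that both are high, and they shouldn't be extrapolated.

1. Rerun a few samples from each of the two groups at 1:50, 1:100 and 1:200, going further if needed. Malachite green assays are much more sensitive and may need 1:1,000 or beyond. Dilute the original urine in phosphate-free water, never PBS, because diluting the developed colour won't recover signal lost to exhausted reagent.

2. Accept a result when two dilutions fall within the standard curve and agree to about 10 to 15% after correction. Then rerun the full set at suitable dilutions, including a lower dose sample to link the runs. If the groups separate, the problem is solved.

3. If the dilutions disagree, look for turbidity or interference using a sample blank and a known phosphate spike. Also check for sediment, since calcium and magnesium phosphates precipitate in stored or alkaline urine. Mix thoroughly and acidify an aliquot with hydrochloric acid before spinning, keeping some untreated for creatinine.

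4. Compare phosphate excreted over 24 hours, or the phosphate to creatinine ratio for spot samples taken at the same time of day. Higher salt doses increase drinking and urine volume, so concentration can level off while excretion keeps rising.

If excretion still plateaus with readings in range, check food intake and body weight first, because animals often eat less of heavily supplemented diets. Then look for loose stools and have the diets analysed for phosphorus. A ceiling on renal excretion is unlikely with healthy kidneys, since at steady state urinary output tracks the amount absorbed.

For future runs, test a dilution series on pooled urine from the highest dose group before committing the whole plate.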